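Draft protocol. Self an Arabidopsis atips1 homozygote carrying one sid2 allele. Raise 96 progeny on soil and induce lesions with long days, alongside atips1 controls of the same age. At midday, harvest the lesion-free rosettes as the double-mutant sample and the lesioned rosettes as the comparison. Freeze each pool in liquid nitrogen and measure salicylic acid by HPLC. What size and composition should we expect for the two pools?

Comments. The harvest assigns a genotype from a visible trait, which assumes that we know how heterozygotes look. Calling an allele recessive does not settle this for every trait and background. Where a symptom needs a signal above some threshold, carriers may lose the symptom while retaining much of the signal.

Here the carriers would enter the clean pool with a working SID2 copy. They would tend to raise its salicylic acid content, and we could wrongly conclude that double mutants retain substantial synthesis.

One defective SID2 copy does prevent lesions in atips1, probably for this threshold reason, though the evidence covers only one allele combination. Expect about 24 lesioned and 72 clean plants. The clean pool would hold roughly 48 heterozygotes and only 24 double homozygotes. Revise the harvest as follows.

1. Confirm that the atips1 controls form lesions reliably, then score every plant and test the counts against both 3:1 and 1:3.
2. Freeze rosettes individually, reserving a piece of each for DNA.
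3. Genotype clean and lesioned plants at SID2. Heterozygotes should be clean, and lesioned plants should have two functional copies.
4. Make three pools by genotype, and label only the confirmed sid2 homozygotes as double mutants.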